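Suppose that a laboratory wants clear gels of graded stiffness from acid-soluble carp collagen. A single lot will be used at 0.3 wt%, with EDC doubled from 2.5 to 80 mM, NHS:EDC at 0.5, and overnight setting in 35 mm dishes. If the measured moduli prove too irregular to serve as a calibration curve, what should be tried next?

Variation between collagen preparations can be dismissed, because every gel comes from one lot. What remains unexamined is an inherited mixing ratio, combined with doses crowded at the low end. A dose controls a property usefully only within some window, and how evenly it does so can depend on the accompanying reagent.

Tilapia collagen at this concentration behaves that way. Its stiffness loses linearity at NHS:EDC of 0.5 but responds regularly at 0.1, a difference that remains unexplained. Even at 0.1, 10 mM EDC cannot make a stable gel. If carp is similar, half the planned doses are too low and the rest would interpolate badly.

The next trial should therefore fix the ratio at 0.1 and use 22, 50, 100 and 150 mM EDC. Combine the chilled reagents with collagen at pH 3, at constant salt and without neutralizing buffer. Tilapia spans about 150–1,500 Pa over the first three doses and then levels off. Check by rheometry for the same shape in carp, and assign stiffnesses from its own curve.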